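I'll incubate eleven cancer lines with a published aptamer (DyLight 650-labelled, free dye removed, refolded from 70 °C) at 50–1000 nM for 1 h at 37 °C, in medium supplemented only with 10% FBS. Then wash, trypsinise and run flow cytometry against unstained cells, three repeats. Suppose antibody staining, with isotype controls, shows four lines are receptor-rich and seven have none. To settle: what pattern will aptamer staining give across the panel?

Your cytometer will count any DyLight 650 that remains with a cell, however it got there. During an hour at 37 °C, cells take up labelled oligonucleotides through surface adsorption, scavenger receptors and pinocytosis, and cancer lines differ considerably in these activities. Serum alone blocks this poorly, and your medium has no excess unlabelled nucleic acid to compete. Specific binding should saturate near the low end of your range for a good aptamer, while nonspecific uptake keeps rising. At hundreds of nanomolar, it can readily match or exceed the receptor signal. Unstained cells correct only for autofluorescence, so all that uptake will look positive.

Trypsinisation adds to the problem. It can remove surface receptor and its bound aptamer while sparing everything internalised. A rapidly internalising receptor could still contribute, but a slowly internalising, trypsin-sensitive one could lose most of its signal. Removing free dye and refolding the aptamer prevent neither effect.

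I would expect dose-dependent staining in most or all eleven lines, including the seven without receptor, especially towards 500–1000 nM. Brightness will probably vary with each line's uptake activity, and some negative lines may outshine positive ones. The four receptor-rich lines may show an advantage at the lowest doses, but a clean four-versus-seven split is unlikely, and its absence would not by itself show that the aptamer fails to bind. Run a scrambled sequence matched for length, chemistry and dye at every dose in every line, add a competitor such as salmon sperm DNA at roughly 1 mg/mL, and extend the titration below 50 nM. Also stain at 4 °C after non-enzymatic detachment to assess surface binding. If the aptamer is specific, its excess over the scrambled control should follow the antibody pattern.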